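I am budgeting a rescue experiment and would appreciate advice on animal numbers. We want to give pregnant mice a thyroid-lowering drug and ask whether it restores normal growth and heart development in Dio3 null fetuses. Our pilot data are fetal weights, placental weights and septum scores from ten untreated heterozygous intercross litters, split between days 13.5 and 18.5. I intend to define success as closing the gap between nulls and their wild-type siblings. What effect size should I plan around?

Fetuses in a litter share one pregnancy, so any disturbance common to them disappears when you subtract one sibling from another. Dio3 acts in the uterus and placenta, and intercross wild types can themselves be delayed or malformed. You could close your gap while every fetus remained abnormal. Establish the rescue target first.

1. Run untreated intercrosses and wild-type × wild-type matings concurrently at both ages. Draw breeders from one colony and match age and parity. Choose litter numbers from your pilot's between-litter variance, since the dam is the replicate.

2. Keep intercross nulls, heterozygotes and wild types distinct from each other and from offspring of wild-type parents. Dio3 is imprinted, so report the heterozygotes as a mixture of parental origins.

3. Fit each age separately, because effects can reverse during gestation. Include cross, genotype, sex and litter size, with a random effect for litter.

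4. Call the null mean N, the wild-type sibling mean S and the mean from wild-type parents W. The genotype effect is N − S, and the shared effect is S − W. Their sum, N − W, is what a full rescue must remove.

5. Score hearts blind in all four groups and plot the scores against weight. The septum is normally still open at day 13.5, so judge lasting defects near term.

6. If S and W agree within a narrow confidence interval, siblings suffice for that outcome. If they differ, check mating times and litter sizes, then report both baselines. The evidence covers one gene on one background, so use your own estimates.

7. If you need the source of a shared effect, add reciprocal heterozygote × wild-type crosses or embryo transfer. The basic crosses cannot separate maternal, paternal and sibling influences, and altered hormone exposure of siblings remains a hypothesis.

Then power the rescue for the smallest worthwhile fraction of N − W, assigning dams from both crosses to drug or vehicle.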